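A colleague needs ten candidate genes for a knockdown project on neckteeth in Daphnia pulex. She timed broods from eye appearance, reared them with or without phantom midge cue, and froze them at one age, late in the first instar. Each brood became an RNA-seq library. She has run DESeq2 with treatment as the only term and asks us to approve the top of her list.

Her ranking may reflect molt timing. Equally aged broods can occupy different molt sub-stages, which can outweigh the cue. If exposed broods lag, premolt genes look repressed and waste her knockdowns.

She should color a principal component plot by kkv and nvd1, both high in premolt, to identify sub-stages, and compare only within those where both treatments are replicated. She should then score phase as the first principal component of the markers' variance-stabilized counts and rerank by testing `~ phase + treatment` against `~ phase`. Evidence for splitting is limited, so she should exclude nothing unless her markers show it.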